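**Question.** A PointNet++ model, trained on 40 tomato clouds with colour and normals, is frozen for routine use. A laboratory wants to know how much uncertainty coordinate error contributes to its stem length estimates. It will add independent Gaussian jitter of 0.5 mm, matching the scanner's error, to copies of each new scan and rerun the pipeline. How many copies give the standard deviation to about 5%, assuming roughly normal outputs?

**Model answer.** Instrument-sized noise alongside a small training set raises the question of whether the noise is too gentle. During learning, small perturbations probably leave examples easy to memorise, and tomato stem segmentation can benefit from jitter as extreme as 4-11% of plant height.

That benefit arises through changes to the weights, however, and these weights are frozen. The exercise is Monte Carlo error propagation, which requires the simulated error to match the real one. The stated 0.5 mm is therefore correct.

The relative standard error of a standard deviation from n normal values is approximately 1/√(2(n − 1)). Setting this to 0.05 gives n = 201. Process about 200 independently jittered copies per scan, and report the standard deviation of their stem lengths.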